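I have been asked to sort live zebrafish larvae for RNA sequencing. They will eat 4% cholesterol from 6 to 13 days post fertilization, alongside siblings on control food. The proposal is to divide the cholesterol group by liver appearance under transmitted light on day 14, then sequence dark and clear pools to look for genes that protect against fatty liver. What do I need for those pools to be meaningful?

A clear liver on day 14 is poor evidence of protection. Around a quarter to a third of cholesterol-fed larvae look clear then, even after a day without food. With a 48-hour fast, almost all look dark while controls stay clear. My "protected" pool would therefore consist mostly of fish that would have darkened by the next day.

Fasting itself alters gene expression, so every pool needs identical timing. I will stop feeding both diets on day 13, sort 48 hours later, and sequence dark cholesterol-fed larvae against their fasted control siblings.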